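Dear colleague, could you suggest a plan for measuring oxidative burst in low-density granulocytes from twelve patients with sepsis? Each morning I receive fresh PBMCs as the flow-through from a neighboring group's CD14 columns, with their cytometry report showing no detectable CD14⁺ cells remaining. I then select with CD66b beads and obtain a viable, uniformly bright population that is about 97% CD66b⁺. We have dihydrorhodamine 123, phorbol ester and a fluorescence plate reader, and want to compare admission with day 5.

A plate reader adds up fluorescence from all the cells in a well, so the signal belongs to whatever the beads collected. When whole septic PBMCs are the input, that can include CD66b-low CD14⁺ monocytic cells, which pass a CD66b purity check alongside granulocytes. Your input has already been cleared of CD14⁺ cells, with the removal verified. You can read your bright product as granulocytic and run the standard assay.

1. Plate equal numbers of viable cells promptly, keeping the delay from blood draw consistent.
2. Load them with dihydrorhodamine 123, and prepare stimulated, vehicle and cell-free wells in triplicate.
3. Read fluorescence over time at 37°C, using the same gain and reagent concentrations throughout.
4. Subtract the cell-free background, calculate slopes over the linear interval, and subtract the vehicle slope from the stimulated slope.
5. Average the replicates and compare admission with day 5 using a paired test.

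Report the result as oxidative burst in low-density granulocytes, and describe both column steps in your methods. No further purification is needed.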